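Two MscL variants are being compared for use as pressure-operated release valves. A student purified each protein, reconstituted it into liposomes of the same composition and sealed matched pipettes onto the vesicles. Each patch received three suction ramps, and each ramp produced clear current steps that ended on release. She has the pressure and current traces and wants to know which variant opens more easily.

A channel opens when bilayer tension reaches its threshold τ. With adhesion γ and patch radius r, τ = γ + rP/2, so the opening suction is P = 2(τ − γ)/r. Matched patches therefore rank variants by pressure.

On intact mammalian cells, the cytoskeleton probably bears some early load, giving partial responses that conceal differences until repeated suction produces full ones. Liposomes have no cytoskeleton, so the relation applies from the first ramp. Read the pressure at first opening, average all three ramps per patch and compare variants across vesicles.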